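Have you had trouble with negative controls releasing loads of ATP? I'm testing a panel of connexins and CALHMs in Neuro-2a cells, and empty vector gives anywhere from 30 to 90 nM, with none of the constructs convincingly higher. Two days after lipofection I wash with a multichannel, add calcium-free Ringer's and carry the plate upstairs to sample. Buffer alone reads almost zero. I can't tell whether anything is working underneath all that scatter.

High, scattered controls are a common problem in this assay, and my first suspect is mechanical release from washing and carrying the plate. Neuro-2a cells attach loosely and contain millimolar ATP, so disturbing a few can give your readings. The clean blank largely rules out contaminated buffer.

Plate on poly-D-lysine, wash once slowly down the wall with warm calcium-containing Ringer's, and never drain the wells completely. Carry the plate upstairs, then rest it there for 45 to 60 minutes at 37°C. Take a baseline, gently add pH-adjusted EGTA to about 5 mM for 2 mM calcium, and sample from the top after five minutes. Give control wells the same volume of ordinary Ringer's. Spin samples at 300 g for a few minutes, especially if your reagent lyses cells, and make standards in the matching buffer.

The next suspect is lipofection toxicity. Try halving the DNA and lipid, changing medium after four to six hours, and assaying at 24 hours, which also limits the loss of cells expressing toxic channels. Third, calcium removal may itself loosen cells or trigger endogenous release, in which case shorten the exposure and keep 1 mM magnesium present.

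One plate should tell these apart. Compare untransfected, empty vector and CALHM1 cells under your old and gentler routines, with and without calcium, and measure LDH too. Background that falls with resting was handling. Empty vector above untransfected points to lipofection, while a rise in rested, untransfected cells implicates calcium removal. A normal LDH won't exclude slight damage, as ATP is the more sensitive readout.

Return to the full panel once CALHM1 clearly beats empty vector. If the background settles and it still doesn't, check transfection efficiency and surface expression, then try HeLa cells, which tolerate washing better.

If your panel includes CALHM6, expect it to stay negative on calcium removal, probably because it remains mostly intracellular. It's better tested in wild-type and knockout macrophages, collecting for three hours in normal medium with poly(I:C), LPS and 1 mM ARL 67156 to slow ATP breakdown.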